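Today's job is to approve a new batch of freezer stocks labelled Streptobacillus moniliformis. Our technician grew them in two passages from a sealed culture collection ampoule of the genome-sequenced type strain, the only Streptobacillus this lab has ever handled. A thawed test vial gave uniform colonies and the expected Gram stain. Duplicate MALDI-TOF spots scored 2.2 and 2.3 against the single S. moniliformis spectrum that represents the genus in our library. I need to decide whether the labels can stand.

These vials descend directly from an authenticated type strain, and we have never handled another member of the genus. The species was established before the ampoule arrived. My question is only whether we preserved that culture or accidentally replaced it with something else from our benches.

The lone library entry would matter if this were an unknown from an animal. An unlisted sister species can share enough peaks to score above 2.0, even when distant relatives fail, and can pass the diagnostic PCRs too. In that case I would write "Streptobacillus sp." and work through nearly complete 16S, a groEL, recA and gyrB tree, and average nucleotide identity if doubt remained.

Here there is no plausible source of a sister species. Any swap or contaminant would belong to another genus, which is a difference this measurement handles well. Evidence for the genus, together with the culture's history, is enough. I can use our normal release procedure.

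First, I will match the ampoule's accession and lot numbers to the passage record and vial labels, since the species name rests on that chain.

Second, I will look over the purity plate and Gram stain, because a good spectrum can conceal a minor contaminant. Both are recorded as expected, and growth after thawing shows that the stock is viable.

Third, I will confirm that the instrument's calibration and controls passed, then accept the two scores.

Fourth, I will release the batch as S. moniliformis and record its source, passage number and the library version. I see no reason to order sequencing or PCR.

Reports on confusion between sister species are mixed, and this batch tells me nothing about how our system would handle one. If we start accepting field isolates, I will check it with a confirmed nearest relative. Today's labels can stand.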